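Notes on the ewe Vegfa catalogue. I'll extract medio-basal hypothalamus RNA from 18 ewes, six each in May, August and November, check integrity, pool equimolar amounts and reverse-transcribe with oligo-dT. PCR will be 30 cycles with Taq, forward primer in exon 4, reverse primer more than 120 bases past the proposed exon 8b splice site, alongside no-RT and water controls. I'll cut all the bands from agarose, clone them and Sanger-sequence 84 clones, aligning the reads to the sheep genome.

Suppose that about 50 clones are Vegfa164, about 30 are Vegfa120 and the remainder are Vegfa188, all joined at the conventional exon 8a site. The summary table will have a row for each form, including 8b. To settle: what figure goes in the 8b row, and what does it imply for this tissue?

The 8b row gets 0 of 84 clones (0%), alongside roughly 60% Vegfa164, 36% Vegfa120 and 5% Vegfa188. The obvious reading is that this tissue uses the conventional 8a site and that 8b splicing contributes little or nothing.

The assay can see 8b. The reverse primer lies beyond both splice sites, so either form would amplify, and an 8b product would be slightly shorter and at no disadvantage in PCR or cloning. Neither primer spans the junction, so the reads report the splice actually present in the template.

Could limited sampling or pooling have hidden it? With no hits in 84 clones, the upper 95% limit is about 3/84, or 3.5% of the pooled products. A form making up 10% would almost certainly have appeared, whereas one at 1% would be missed roughly four times in ten. A form confined to one season would be diluted about threefold, assuming similar total Vegfa expression, so the corresponding limit is roughly 10% within that season. These limits are approximate, since band recovery and cloning do not preserve proportions exactly.

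To overturn the reading, 8b would have to be a substantial share of the transcripts and still have escaped detection. That is unlikely even for a single season: at 30% of one season's Vegfa, it should have supplied about eight clones. Only a minor form could readily slip through, and that would leave the catalogue of principal isoforms unchanged.

The straightforward reading holds. Enter "0/84, not detected", with a footnote giving the approximate 3.5% upper limit for the pool. Vegfa in the ewe medio-basal hypothalamus is predominantly Vegfa164 and Vegfa120, with a little Vegfa188, all spliced at 8a, and these data give no evidence of an 8b form.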